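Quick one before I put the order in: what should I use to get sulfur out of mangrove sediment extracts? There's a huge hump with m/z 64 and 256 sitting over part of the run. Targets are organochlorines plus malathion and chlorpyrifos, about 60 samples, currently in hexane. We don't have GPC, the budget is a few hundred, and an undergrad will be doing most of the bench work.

Use coarse copper granules (10–40 mesh). Fine powder can destroy malathion and degrade some organochlorines, but granules are much gentler, probably because they have less surface area. They're also less work than tetrabutylammonium (TBA) sulfite.

Order high-purity granules, concentrated hydrochloric acid, and pesticide grade methanol and dichloromethane, pricing the copper at a few teaspoons per sample. For your undergrad:

1. In the hood, activate the granules with the acid.
2. Rinse three times each with ultrapure water, methanol and dichloromethane, in that order.
3. Add half a teaspoon at a time to the extract until fresh copper stays bright.
4. Refrigerate overnight, add more if it has discolored further, then draw off the extract.

Recovery in real extracts is less certain than in clean solvent, so first try a blank, a spiked solvent and your worst extract, both spiked and unspiked, aiming for 70–120% recovery. Repeat the treatment if the hump persists. If malathion is low, check particle size, leftover acid and copper dose.

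The fallback is TBA sulfite (EPA Method 3660B), though malathion hydrolyzes with prolonged alkaline contact and endrin aldehyde recovers poorly. Keep acids away from sulfite waste, since they release sulfur dioxide.

If malathion is still low, split the extract and measure the organophosphates in the untreated portion using silica SPE. Sulfur washes through with hexane, and they elute afterward with hexane/acetone.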